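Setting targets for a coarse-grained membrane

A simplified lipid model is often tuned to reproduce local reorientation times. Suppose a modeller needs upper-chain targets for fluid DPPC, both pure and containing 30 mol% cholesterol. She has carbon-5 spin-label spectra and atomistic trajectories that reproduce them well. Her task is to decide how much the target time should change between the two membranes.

The targets must come from unlabelled chains. Cholesterol can double the label's time while ordering the host and leaving its time almost unchanged. A cone model with fixed diffusion also fails, predicting faster relaxation when slower diffusion actually offsets the confinement.

Cross the two carbon-5 C–H vectors of each sn-2 chain and normalize to obtain u. Fit ⟨P2(u(0)·u(t))⟩, through its plateau, with (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Use S and wτ1 + (1 − w)τ2 as separate order and time targets. Since laboratories disagree, verify the pattern before tuning.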